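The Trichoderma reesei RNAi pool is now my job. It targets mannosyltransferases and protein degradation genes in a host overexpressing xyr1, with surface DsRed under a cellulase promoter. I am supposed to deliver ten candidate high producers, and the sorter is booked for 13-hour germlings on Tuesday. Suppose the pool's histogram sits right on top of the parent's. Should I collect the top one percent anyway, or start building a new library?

Neither choice would follow from that histogram. This kind of library can look parental at 13 hours while containing hypersecretors, so rebuilding could waste good clones, and I would have no sign that the top percent was special.

I would spend an extra week looking later. I would grow the pool and a marker-matched parent for 24 hours on 2% glucose, then transfer one-tenth volume to 2% microcrystalline cellulose for 72 hours. Next I would make protoplasts at 30 °C in stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase. These can stay fluorescent and show a brighter group.

I would sort that group singly into glucose minimal medium with 1 M sorbitol, collecting triple because about two-thirds will be lost, and regenerate for 96 hours at 28 °C. Sorting is not proven to beat chance, so I would include about 20 random clones beside 20 bright ones.

I will keep the pool and deliver only clones that beat the matched parent in five-day flasks, measured as endoglucanase per milligram of mycelial protein.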